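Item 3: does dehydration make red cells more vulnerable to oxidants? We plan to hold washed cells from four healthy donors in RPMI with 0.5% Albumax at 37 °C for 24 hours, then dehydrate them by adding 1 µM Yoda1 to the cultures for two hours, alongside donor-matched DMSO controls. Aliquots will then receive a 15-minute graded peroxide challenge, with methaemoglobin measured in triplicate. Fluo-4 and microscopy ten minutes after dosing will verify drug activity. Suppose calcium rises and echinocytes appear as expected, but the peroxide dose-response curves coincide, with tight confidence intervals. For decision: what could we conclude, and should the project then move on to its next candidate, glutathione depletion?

Fluo-4 and echinocytes at ten minutes would show that Yoda1 reached the cells and opened PIEZO1. Dehydration requires further steps: calcium must keep the Gardos channel open, and loss of potassium and chloride must exceed sodium gain. Neither planned readout measures that balance. Calcium entry can produce echinocytes through lipid and cytoskeletal changes without water loss, and both observations come nearly two hours before the peroxide.

The medium makes this gap important. RPMI has low enough potassium to support efflux, but only about 0.4 mM calcium, and Albumax may bind some of the hydrophobic drug. PIEZO1 also admits sodium, which is abundant outside and can offset potassium loss, while fed cells at 37 °C actively pump calcium out. The cells could therefore pass both activity checks yet shrink little, shrink only briefly, or even swell. Coincident curves might simply compare two populations of similar water content. That is a risk rather than a certainty, but nothing in the plan excludes it.

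Other explanations for a null are less troubling. Donor matching and DMSO controls account for the solvent and the day in culture. Four donors limit generality, but tight intervals calculated across donors would argue against a large missed effect, and a graded challenge guards against testing only at saturation. None of that precision shows that the intended change occurred. As planned, the conclusion would be only that two hours of 1 µM Yoda1 in this medium did not appreciably alter peroxide-induced methaemoglobin formation.

The project should not move on from that result alone. Measure mean cell haemoglobin concentration, from haemoglobin and spun haematocrit, in treated and control aliquots at the time of challenge and in the challenge medium. If it has clearly risen and the curves still coincide, record that this degree of dehydration does not increase vulnerability by this measure, and proceed to glutathione depletion. If it has not, the hypothesis remains untested, and the challenge should be repeated on cells with confirmed water loss.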